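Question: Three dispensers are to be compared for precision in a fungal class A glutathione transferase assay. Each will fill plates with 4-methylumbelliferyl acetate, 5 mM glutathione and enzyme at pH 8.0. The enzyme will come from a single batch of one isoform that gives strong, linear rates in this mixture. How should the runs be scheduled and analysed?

Model answer: A comparison at one fixed setting can favour whichever candidate it suits. In platelet testing, for instance, the better diluent apparently changes with how long the blood has rested. Among these enzymes, glutathione accelerates some isoforms and makes others undetectable, although they cleave the ester slowly without it. Isoform screens therefore score both conditions, and binding studies use the glutathione-free reaction.

That bias requires candidates that respond differently to the setting. Here every well contains the same protein, already active in this mixture, so glutathione cannot favour any dispenser.

Keep the planned mixture. Run all three dispensers on each of three days, rotating their order and including enzyme-free blanks. Calculate each plate's coefficient of variation from blank-corrected initial slopes, and compare dispensers within days.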